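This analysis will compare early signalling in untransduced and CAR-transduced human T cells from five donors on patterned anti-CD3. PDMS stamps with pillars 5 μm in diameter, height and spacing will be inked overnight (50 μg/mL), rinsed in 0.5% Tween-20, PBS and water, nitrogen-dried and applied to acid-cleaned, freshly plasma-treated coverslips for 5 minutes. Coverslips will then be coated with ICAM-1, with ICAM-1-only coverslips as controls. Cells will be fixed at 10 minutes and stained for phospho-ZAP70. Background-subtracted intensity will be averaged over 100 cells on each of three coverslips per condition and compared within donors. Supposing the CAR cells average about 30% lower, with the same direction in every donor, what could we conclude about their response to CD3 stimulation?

Contact printing does not deposit exactly the same amount of antibody on every spot, so individual cells will receive somewhat different stimuli depending on where they land. For this to produce a 30% difference between populations, however, CAR cells would have to meet weaker spots systematically, in donor after donor.

Nothing in the design favours that. Both populations settle on surfaces prepared by the same procedure, and the spots repeat about every 10 μm, roughly the width of a spreading T cell, so both sample the pattern in the same way. Each donor's mean draws on 300 cells per condition, which averages out spot-to-spot variation. An unusually weak print would affect a whole coverslip, but there are 15 anti-CD3 coverslips per population, and weak ones are as likely to receive untransduced cells as CAR cells. Uneven transfer will therefore widen the scatter, but it is not a credible explanation for a consistent deficit of this size.

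We will treat the donor as the unit of replication, calculate the five CAR-to-untransduced ratios, and report their geometric mean with a confidence interval from a paired analysis of log intensities. The ICAM-1-only coverslips will give each population's baseline, allowing us to report the anti-CD3-induced increase alongside the absolute signal.

The supposed result would support the conclusion that CAR-transduced cells have a weaker early response to CD3 stimulation, with about 30% less phospho-ZAP70 at 10 minutes than untransduced cells from the same donor. Anti-CD3 engages the endogenous TCR complex, so the finding concerns that receptor's proximal signalling in cells carrying the CAR. Lower surface TCR, competition for signalling proteins and faster signal decay would each be possible mechanisms to follow up.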